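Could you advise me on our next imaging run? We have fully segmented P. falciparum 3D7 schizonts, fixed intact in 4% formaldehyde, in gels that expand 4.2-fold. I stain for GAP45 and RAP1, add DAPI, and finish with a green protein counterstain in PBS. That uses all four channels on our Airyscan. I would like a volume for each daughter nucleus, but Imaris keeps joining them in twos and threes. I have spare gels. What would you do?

I would change the counterstain solution before adjusting Imaris. Raising the DAPI threshold may part the nuclei, but it also shrinks the volumes you want. Use DyLight 488 NHS ester in 3% BSA/PBS, which brings out nuclear envelopes along with parasite and red cell membranes. In PBS alone it picks out protein-rich organelles, even after a BSA block.

Following your primaries and washes, combine the ester at 10 µg/mL with secondaries and DAPI in that BSA buffer. Rock under foil for 2.5 hours at room temperature, wash in PBS-Tween three times for 10 minutes, and return to water. Image with a 0.2–0.3 µm step.

Next, create a DAPI-minus-ester channel, in which neighbours should separate more cleanly. Run automatic surface thresholding on it and review any joined or broken objects. Divide by 4.2³, about 74, for expansion-corrected DNA volumes.

The benefit has not been quantified, so start with two pieces of one gel, one per diluent. You want a rim around every nucleus and no interior loss on subtraction.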